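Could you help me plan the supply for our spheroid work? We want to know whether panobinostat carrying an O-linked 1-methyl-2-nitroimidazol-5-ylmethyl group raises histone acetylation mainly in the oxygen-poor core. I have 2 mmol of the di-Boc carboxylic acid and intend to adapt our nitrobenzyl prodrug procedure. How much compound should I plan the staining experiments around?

A staining pattern like that comes from intact prodrug entering the spheroid and releasing drug where oxygen is scarce, so everything rests on securing the masked compound. Nitrobenzyl versions are normally made by alkoxyamine coupling. The corresponding nitroimidazole alkoxyamine is unstable in practical use, and copying that procedure could leave you with nothing to dose.

Instead, stir your acid with 1.5 equivalents of carbonyldiimidazole in dry THF for 4 hours, then with 2.0 equivalents of hydroxylamine hydrochloride for 19 hours. Expect to isolate about 50–75% of the hydroxamic acid.

Alkylate it in portions of up to 0.57 mmol, using 1.5 mL of dry DMF for that amount. Allow 10–20 minutes with sodium hydride (1.5 equivalents) at −5 °C, add the chloromethyl nitroimidazole (1.1 equivalents), and stir at room temperature for 18 hours. Contain the chloride as a hazardous alkylator, and never heat this runaway-prone mixture. This step returns about 70–85%.

That leaves roughly 0.7–1.3 mmol of protected prodrug. Confirm the oxygen linkage by carbon NMR, deprotect a portion, and size your experiments from that recovery applied to the lower figure.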